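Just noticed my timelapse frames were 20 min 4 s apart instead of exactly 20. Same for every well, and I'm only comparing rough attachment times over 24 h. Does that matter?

No, that won't matter for rough attachment times. The extra 4 seconds over 72 intervals adds up to 4 minutes 48 seconds by the end, which is about a quarter of one frame interval. Every well has the same 0.3% stretch, so the order of attachment and your comparisons are unaffected, and there is no need to repeat anything.

For plots or reported times, use the image timestamps or set the interval to 1,204 seconds (20.07 minutes), counting the first frame as zero. Bear in mind that attachment is only resolved to about 20 minutes anyway, so I wouldn't read much into a difference of one frame unless it holds across replicates.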